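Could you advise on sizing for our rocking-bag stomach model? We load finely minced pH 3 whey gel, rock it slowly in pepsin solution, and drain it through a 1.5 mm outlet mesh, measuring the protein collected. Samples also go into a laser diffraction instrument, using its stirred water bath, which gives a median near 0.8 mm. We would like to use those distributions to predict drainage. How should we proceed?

Your instrument dilutes and stirs away something the outlet may encounter. Acid-set whey particles adhere, and their aggregates can withstand rocking, so diffraction may promise too much drainage.

First, sacrifice a bag at each time and gently tip its contents into a tray. Photograph them immediately without adding liquid. Treat pieces that travel together as one object, calculate 2√(area/π), and compare the area share above 1.5 mm with retention. Afterwards, disperse and rephotograph to see whether those objects fall apart. Pilot this beside a nonsticky gel, because the approach has not been validated.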